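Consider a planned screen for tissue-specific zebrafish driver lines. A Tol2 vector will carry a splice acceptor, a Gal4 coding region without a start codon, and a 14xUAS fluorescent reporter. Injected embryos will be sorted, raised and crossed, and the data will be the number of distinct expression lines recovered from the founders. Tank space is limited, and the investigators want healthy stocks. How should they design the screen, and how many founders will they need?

Begin with what must happen for a line to be counted. The vector must enter the germ line and land in an expressed gene in the right orientation and reading frame. Lacking its own start codon, Gal4 is then made as a fusion, in amounts set by that gene. Finally, the fusion must activate the reporter enough to be seen.

The count therefore depends on detection as well as insertion. Attenuated Gal4-FF is tempting because overexpressed Gal4-VP16 is toxic, but in this vector it gives dimmer embryos and far fewer lines. It probably fails at the last step, leaving real traps invisible. The fusion may lack potency at endogenous levels, or instability or a construct fault may leave too little working protein.

For N preselected founders, expect about N/7 lines with Gal4-VP16 and at best N/21 with Gal4-FF. Treating recoveries as independent, the chance of getting nothing is about exp(−expected lines). With 21 founders, that is roughly 5% for Gal4-VP16 and over a third for Gal4-FF. Meanwhile, very bright Gal4-VP16 lines can lack obvious larval defects. A workable procedure follows.

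1. Build the trap with Gal4-VP16.
2. If a weaker activator is wanted, first sequence its vector and inject both versions with and without transposase. Image at three days with identical settings, confirm that embryos without transposase are dark, and favor Gal4-VP16 if the candidate is clearly dimmer.
3. For the screen, inject 25 pg of plasmid and 25 pg of transposase mRNA at the one-cell stage.
4. At three days, keep the brightest 20–30% of survivors.
5. Cross the adults to a UAS reporter of another color. Gene traps activate both reporters, while enhancers acting directly on the vector's reporter activate only that one.
6. Compare carriers with noncarrier siblings if subtle or adult traits matter.

The investigators should use Gal4-VP16 and raise about seven selected founders per line wanted.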